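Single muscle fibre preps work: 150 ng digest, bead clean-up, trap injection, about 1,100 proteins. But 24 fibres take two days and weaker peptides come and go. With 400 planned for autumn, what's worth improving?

I'd move the prep into 96-well plates and, if you're using data-dependent acquisition, switch to DIA. Plates tackle the handling time, while DIA removes the chance precursor selection that most often makes weak peptides come and go.

Keep your bead chemistry initially. Collect fibres straight into low-bind PCR plates, use a multichannel pipette and plate magnet, and combine reduction and alkylation with 5 mM TCEP and 20 mM chloroacetamide. Digest overnight in 10 to 20 µL with about 20 ng of trypsin/Lys-C. Eighty fibres plus controls per plate turns seventeen batches into five. A robot is worthwhile mainly if you can borrow one.

For DIA, start with a 20 to 30 minute gradient over roughly m/z 400 to 900, choosing windows that give at least six to eight points per peak. Search everything together in DIA-NN or Spectronaut. At 40 minutes between injections, 400 fibres need about eleven instrument days, so book two to three weeks with controls and reruns. If DIA isn't available, use match-between-runs with FDR control.

Before changing anything, inject a pooled digest five times and compare it with five separate preps of one pooled lysate. Similar dropout in both points to acquisition, while extra dropout in the preps points to handling. For the latter, cut transfers and add about 0.015% dodecyl maltoside to the digest to limit adsorption. If your bead clean-up comes after digestion (SP2), also try adding 0.01 to 0.1% mixed-length polyethylene glycol (PEG 200 to 8000) just before the beads. It can improve recovery, especially of hydrophobic peptides, probably by keeping them off surfaces. The benefit is uncertain for muscle and traces of PEG remain, so keep the trap, test pooled digest with and without it, and watch for build-up over a long series. If losses persist, trial a one-pot digest without SDS or beads, checking that myofibrillar proteins still extract well.

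For the main study, spread donors and conditions across plates and randomise run order. Include blanks on each plate and inject a pooled QC every ten to twelve fibres, aliquoting enough now for the whole study. Assess completeness within fibre type, assigned from unique myosin heavy chain peptides, because some absences are biological, and account for donor in the statistics.

Run one full pilot plate before autumn, judge it on consistently quantified proteins and their CVs, then fix the method.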